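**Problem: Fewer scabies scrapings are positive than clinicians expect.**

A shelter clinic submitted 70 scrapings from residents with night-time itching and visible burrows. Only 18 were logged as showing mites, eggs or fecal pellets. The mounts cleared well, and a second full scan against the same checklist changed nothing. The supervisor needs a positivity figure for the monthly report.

**Possible cause:** Readers may be passing over dismembered mites and hatched shells. Rescanning with unchanged criteria repeats the omission.

**Remedy:** Show staff reference photographs, then reread available mounts with two new log entries. Under "mite fragments", enter isolated legs, mouthparts or body portions. Under "eggshell fragments", enter V-shaped split shells, boat-shaped halves, slivers or scraps, getting a second opinion on the last two. Count any accepted finding as positive.

**Check:** Report the old and new rates together. Perhaps a third of positives can be overlooked this way, but that figure is uncertain and your gap may be smaller.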